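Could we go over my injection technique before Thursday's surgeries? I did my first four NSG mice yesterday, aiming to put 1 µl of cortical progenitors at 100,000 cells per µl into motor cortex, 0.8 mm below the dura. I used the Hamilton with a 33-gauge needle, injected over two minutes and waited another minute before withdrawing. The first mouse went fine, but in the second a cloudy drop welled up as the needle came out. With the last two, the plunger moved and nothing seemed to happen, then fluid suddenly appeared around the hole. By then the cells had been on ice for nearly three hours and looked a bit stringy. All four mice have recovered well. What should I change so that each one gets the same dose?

Your last two injections sound like a clogged needle, with pressure building until the plug gave way. Stringiness usually means DNA from dying cells is gluing the rest together. The second mouse was probably ordinary reflux.

Prepare cells in two batches so that none waits much beyond 90 minutes. Include DNase I at about 50 to 100 µg/ml in a buffer containing magnesium and calcium, and pass them through a 40 µm strainer before the final spin and count. Gently resuspend and load just before each injection, since cells settle within minutes. Flush with sterile saline between mice, and check that a droplet appears before going in. If clogging persists, switch to a 30 or 31 gauge needle.

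For reflux, nick the dura, descend to 0.9 mm and pull back to 0.8 to make a pocket. Inject at 0.2 µl per minute, ideally by pump, wait five minutes, then withdraw over a minute or two. If it still wells up, use two sites of 0.5 µl, provided your protocol allows it.

Before Thursday, run a mock session, dispensing doses into tubes at the start and end and counting them. Aim for similar numbers and viability above 80%. Record mice two to four as uncertain doses, since their grafts may be smaller.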